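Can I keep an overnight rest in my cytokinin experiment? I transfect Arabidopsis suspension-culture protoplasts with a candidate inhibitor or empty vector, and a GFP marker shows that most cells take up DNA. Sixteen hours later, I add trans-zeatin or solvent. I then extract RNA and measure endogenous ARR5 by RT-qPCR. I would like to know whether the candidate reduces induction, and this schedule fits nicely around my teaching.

**Best answer:** Yes, keep it. An overnight rest causes trouble when the readout is live light from an ARR5 promoter-luciferase plasmid. Basal light rises, presumably as luciferase protein accumulates, and masks most of the induction. That assay needs a start at about six hours, plus co-expressed ARR2 to strengthen its weak response.

You are measuring the cells' own transcript, so there is no pool of luciferase to hide anything. Endogenous transcripts respond similarly at six and sixteen hours, and you can proceed in the usual way.

1. Prepare four to six independent transfections per construct, with equal total DNA. Include ARR22 as a known inhibitor.

2. After the rest, divide each transfection in two. Give one half 1 µM trans-zeatin and the other the same volume of solvent.

3. Harvest all samples after the same interval. ARR5 responds quickly, so somewhere between thirty minutes and an hour is reasonable.

4. Extract RNA, treat it with DNase and reverse-transcribe equal amounts. Include controls without reverse transcriptase and without template.

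5. Amplify ARR5 and reference genes that are stable under your treatment, after checking that primer efficiencies are close to 100 percent.

6. Calculate ΔCq = Cq(ARR5) − Cq(reference) for each sample. For each pair, calculate ΔΔCq = ΔCq(zeatin) − ΔCq(solvent). Fold induction is 2 raised to the power −ΔΔCq.

7. Compare candidate and empty vector using the ΔΔCq values, treating each transfection as one replicate. Inspect the solvent samples too, since a shifted baseline changes fold induction.

8. Confirm that the candidate protein is made and that the GFP-positive fraction is similar across constructs. Untransfected cells still respond to hormone, so they will dilute any inhibition somewhat.

Clear induction with empty vector, reduced by ARR22, will confirm that the assay works in your culture on your present schedule.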